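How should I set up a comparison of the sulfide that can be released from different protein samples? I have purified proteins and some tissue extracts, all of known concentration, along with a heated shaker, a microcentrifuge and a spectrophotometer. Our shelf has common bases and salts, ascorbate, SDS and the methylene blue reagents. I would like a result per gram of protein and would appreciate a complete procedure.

Use hot alkali with a zinc trap, and leave the ascorbate on the shelf. Adding a reductant seems natural, but the release does not require one, and ascorbate sharply decreases the yield from albumin in NaOH at 80 °C. Why it does so is not established.

1. Start with about 0.5 mg protein in 50 µL, and do not exceed 1.25 mg.
2. Mix in 100 µL of 0.4 M trisodium phosphate, which is more consistent than NaOH, and 50 µL of 0.5 M SDS to keep protein dissolved.
3. Add 15 µL of 10% zinc acetate now. If you wait until after heating, most of the signal is lost.
4. Cap and shake for 45 minutes at 95 °C.
5. Spin at 8,000 g for 2.5 minutes, then wash the pellet three times with phosphate-buffered saline.
6. Add 200 µL water, followed by 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine with 40 mM ferric chloride in 4 M HCl. Wait 30 minutes.
7. To lower the background, add 50 mg NaCl, 500 µL acetonitrile and 21 µL of 5 M NaOH. Dry down the upper layer and take it up in 25 mM HCl.
8. Measure at 663 nm against blanks and sulfide standards handled identically. Nanomoles of sulfide per milligram of protein equals µmol/g.

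As controls, albumin should come out near 270 µmol/g and a cysteine-free protein below 5 µmol/g. Spike albumin into each kind of extract to check recovery. Treating a parallel sample beforehand with 50 mM TCEP or sulfite for 30 minutes at 37 °C should remove roughly four fifths of the signal.

That drop does not demonstrate polysulfides, because both reagents also break disulfides, which themselves yield sulfide in hot base. Call your result alkali-labile sulfur and compare only similar samples. Absolute polysulfide content requires a separate technique, such as mass spectrometry.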